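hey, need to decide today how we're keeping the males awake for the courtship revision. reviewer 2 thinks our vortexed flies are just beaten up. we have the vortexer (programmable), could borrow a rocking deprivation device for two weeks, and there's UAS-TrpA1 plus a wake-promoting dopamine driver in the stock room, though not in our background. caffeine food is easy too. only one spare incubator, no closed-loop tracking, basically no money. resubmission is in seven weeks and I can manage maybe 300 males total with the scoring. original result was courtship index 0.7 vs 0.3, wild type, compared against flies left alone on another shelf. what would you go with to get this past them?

I'd keep the vortexer, add controls that separate shaking from sleep loss, and repeat the key comparison on the borrowed rocker. The reviewer has a point, because flies on another shelf control for neither the battering nor the location.

I'd use six groups of 40 males, leaving 60 for pilots and losses:

- Run your original vortex protocol unchanged.
- Keep undisturbed controls in the same incubator, isolated from vibration.
- Give a third group the same number of pulses at twice the rate over half the window, ending at the same time. They get equal, more recent shaking but lose much less sleep, so better courtship here is your strongest argument.
- Deprive a fourth group a day earlier and allow 24 hours of recovery, testing at the same age. Restored courtship argues against lasting damage, but can't replace the third group because flies also recover from mechanical stress.
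- Use the last two groups for rocker deprivation over the same hours and its own undisturbed controls.

Test everything at the same time after lights-on, spread over at least three days, and score blind. Measure walking speed from the courtship videos and run a climbing test afterwards, which costs no extra flies. Confirm sleep loss and rebound in a subset, using borrowed monitors or simple video.

Book the rocker today for weeks two and three. Pilot in week one, finish the assays by week four, and keep the rest for scoring, one repeat and writing.

I'd skip TrpA1 here. Dopamine and warming both affect courtship directly, and five generations of backcrossing won't fit. It becomes worthwhile if the editor insists on a nonmechanical method, in which case use both parental controls at both temperatures. Caffeine adds drug and feeding effects, so it would give the reviewer another objection.

If the packed pulses suppress courtship just as much, that control is ambiguous because it is harsher, so lean on the rocker result. If the rocker removes sleep but spares courtship, check the window. A 12-hour night alone can leave morning courtship intact, so if that's your schedule, try 16 hours while you still have the rocker. If that also spares courtship, the reviewer may be right and you should soften the claim.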